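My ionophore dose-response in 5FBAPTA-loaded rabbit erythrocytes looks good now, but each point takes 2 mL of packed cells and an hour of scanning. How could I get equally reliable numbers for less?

I'd save most by measuring fewer points. Now that you know the curve, use a control, a maximal dose and three around the midpoint, and fit them together, keeping your biological replicates. If each response reaches a stable plateau, cumulative additions to one sample save more cells, but check against a single dose because ATP depletion can distort later points.

To shorten scans, measure T1 and pulse at about 1.3 times T1 with a 70–75° flip, correcting any unequal saturation. Fit the peaks with constrained widths. Try saving your next run in ten-minute blocks to see when precision becomes adequate.

For uptake (free calcium needs intact cells), washing in calcium-free saline and freeze-thawing can double signal-to-noise. Record at 37 °C and count any broad peak 7–7.5 ppm from free chelator as bound. It is probably protein-bound calcium complex, hidden at 20 °C, so check that it grows with dose in rabbit cells.

Simply halving the cells in the coil costs four times the scanning, so go smaller only with that gain or a more sensitive probe, ideally a fluorine cryoprobe.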